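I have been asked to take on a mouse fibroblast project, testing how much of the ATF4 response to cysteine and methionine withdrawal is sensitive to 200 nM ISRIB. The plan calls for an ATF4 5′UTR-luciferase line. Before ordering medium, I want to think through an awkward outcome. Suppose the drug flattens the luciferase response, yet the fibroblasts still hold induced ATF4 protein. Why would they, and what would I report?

That would match what happens in HEK293T cells. There, under this starvation, 200 nM ISRIB eliminates reporter induction but only trims endogenous ATF4, even though it shuts down both under ER stress. That knowledge covers one construct, with protein at 5 hours and luciferase at 7. It doesn't tell me what fibroblasts will do, but it means I can't assume agreement, even after a good tunicamycin validation.

I couldn't give a reason, because none has been demonstrated. Starvation moves the reporter less than tunicamycin does, so perhaps a small remainder gets lost. Or perhaps both measurements are right, and inhibition varies with harvest time or between reporter and parental cells.

Either way, my first job is an endogenous ATF4 blot in the fibroblasts the project is about, starved for the time the project is about. I need fed, starved and tunicamycin lanes, each with and without drug. If ISRIB removes the tunicamycin response, my stock works, whatever survives under starvation. A blot can see leftover ATF4, though I have no matched-sample evidence that it is the better assay.

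If I want luciferase for the routine work, it has to pass a check.

1. I will set up fed, starved and tunicamycin-treated (2 µg/ml) reporter fibroblasts, with and without 200 nM ISRIB, in triplicate.
2. I will quantify luciferase and ATF4 protein together at my chosen time.
3. I will confirm that ISRIB blocks both tunicamycin responses, and that starvation lifts both signals far enough for me to tell partial inhibition from complete.
4. If those controls pass and the two show similar inhibition under starvation, I will use the reporter for this line, dose and time only. Otherwise, I will keep blotting.

If the light goes flat and a reduced but still induced band remains, I will report partial inhibition.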